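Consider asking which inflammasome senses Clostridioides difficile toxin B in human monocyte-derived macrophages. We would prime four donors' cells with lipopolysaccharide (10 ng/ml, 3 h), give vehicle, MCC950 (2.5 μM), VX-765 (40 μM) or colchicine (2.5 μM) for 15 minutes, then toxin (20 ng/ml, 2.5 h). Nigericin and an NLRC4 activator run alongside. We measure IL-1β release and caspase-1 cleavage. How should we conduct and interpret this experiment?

We would read the sensor from the inhibitor pattern. Loss of IL-1β release and caspase-1 cleavage with MCC950 indicates NLRP3, whereas resistance to MCC950 with inhibition by colchicine points to pyrin. VX-765 should suppress IL-1β release in either case. We compare each drug with vehicle within each donor, include primed cells without toxin, and blot supernatants as well as lysates.

Toxin B inactivates RhoA, making pyrin the familiar candidate, but briefly primed macrophages need not use it. Our assignment could go wrong if colchicine also dampened NLRP3, or if a drug simply impaired the cells. The parallel stimuli test both possibilities. MCC950 should block nigericin and spare NLRC4, VX-765 should block both, and colchicine must spare both for its effect to count as selective. Adding the drugs after priming also limits effects on pro-IL-1β production.

With those controls behaving, the inhibitor reading holds for these cells and this priming. We assign an MCC950-sensitive response to NLRP3, and an MCC950-resistant response selectively blocked by colchicine to pyrin.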